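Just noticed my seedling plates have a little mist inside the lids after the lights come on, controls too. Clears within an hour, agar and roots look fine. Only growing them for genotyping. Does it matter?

No, that's harmless. When the lights come on, the agar warms faster than the lid, so moisture condenses until the temperatures even out. It won't affect your genotyping, so carry on and sample as planned. If larger drops ever form, just shake them off the lid when you open the plate, and blot any wet tissue before extraction.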